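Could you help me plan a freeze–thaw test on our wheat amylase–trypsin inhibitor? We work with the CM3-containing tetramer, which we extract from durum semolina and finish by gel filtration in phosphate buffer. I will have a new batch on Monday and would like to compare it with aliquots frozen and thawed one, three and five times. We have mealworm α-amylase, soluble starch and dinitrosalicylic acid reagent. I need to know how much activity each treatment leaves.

Your amylase assay suits this job. I would choose differently for a lone recombinant subunit, since CM3 made in human cells or Pichia can lack both amylase and trypsin inhibition from the outset. You are extracting the native tetramer from wheat, and mealworm amylase is an established target for it.

1. Choose an enzyme amount and reaction time that keep starch hydrolysis linear.
2. Titrate the fresh batch to find a range running from little inhibition to well over 50%.
3. Dilute every treated aliquot across that range in the same buffer. Preincubate with amylase, add starch, and stop at your chosen time with dinitrosalicylic acid reagent. Heat to develop the color and read at 540 nm.
4. Subtract no-enzyme blanks and calculate inhibition as 1 − (signal with inhibitor / signal with matched buffer).
5. Fit the concentration giving 50% inhibition and report percent activity remaining as 100 × IC50(fresh) / IC50(thawed).

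Use independently frozen replicates and assay them alongside the fresh sample. A doubled IC50 means that half the activity remains.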